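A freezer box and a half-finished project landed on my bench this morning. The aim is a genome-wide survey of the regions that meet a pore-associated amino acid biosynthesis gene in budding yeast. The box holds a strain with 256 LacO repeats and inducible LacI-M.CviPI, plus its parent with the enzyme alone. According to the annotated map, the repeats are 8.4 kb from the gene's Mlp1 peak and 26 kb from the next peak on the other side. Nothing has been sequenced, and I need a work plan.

I should use the strain as it is and run the standard protocol. Rebuilding is called for when a survey's array lies within about 3 kb of a pore attachment site, since most distant partners then go unrecorded, probably because the anchored DNA moves so little. Here the nearer peak is 8.4 kb away and the other side is clear. That falls inside the 7–9 kb working range for discovery, so the problem does not arise.

1. I will streak out both strains and check that the array is still full length, since repeats can shrink.
2. I will titrate the inducer, looking for the weak dose that gives the most methylation near the array relative to the parent after about two hours.
3. I will grow replicate cultures of both strains at that dose, extract and fragment the DNA, immunoprecipitate the methylated fraction, and sequence it.
4. I will assign reads to nucleosome-depleted regions. Fixed windows would water down the signal with DNA that the enzyme reaches poorly.
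5. I will call a contact wherever the gain over the parent has a log2 fold change above 0.7 and an adjusted P below 0.05. It counts as long-distance if it is more than 30 kb away or on another chromosome.
6. I will divide the number of Mlp1-bound partners by the total number of partners, and set that against the same fraction for all nucleosome-depleted regions. Contacts made at pores should show clear enrichment.
7. I will repeat the map with MLP1 and MLP2 both deleted. Pore-dependent distant contacts should largely vanish while local ones remain.
8. I will confirm a handful of pairs by targeted 3C. Their absence from 4C, Hi-C or Micro-C maps would say little, because those assays usually miss them.

The final count goes into the report together with the 8.4 kb spacing, so that others can compare it with similarly placed viewpoints. I can start the plates today.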